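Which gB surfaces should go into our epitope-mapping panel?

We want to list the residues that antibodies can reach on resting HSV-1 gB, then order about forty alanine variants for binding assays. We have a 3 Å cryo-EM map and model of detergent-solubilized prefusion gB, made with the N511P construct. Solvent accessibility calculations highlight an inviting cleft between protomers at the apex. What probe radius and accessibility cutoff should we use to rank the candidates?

Replace the model before tuning either setting, because that cleft is probably sealed in closed gB. N511P favors the primed state, in which the central helices kink and spread while domain II slips downward. Closure requires straight helices, as does the postfusion fold that the proline was meant to prevent.

Use a closed wild-type structure. If you make your own, express tagged residues 31–904 with a signal peptide in human cells, extract in DDM/CHS at pH 8, and isolate the class with bundled helices and a sealed apex. It should be the large majority, but verify this, since the evidence is limited. Proline-free S392C/A527C offers a uniformly closed background for binding assays, although its 392 loop is distorted.

Next, calculate accessibility on both complete trimers with identical settings. A 1.4 Å probe and about 25% relative accessibility make a reasonable first filter, followed by checking room for a Fab around glycans and membrane. Choose your panel from the closed model, and label residues exposed only in N511P as candidate primed-state epitopes.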